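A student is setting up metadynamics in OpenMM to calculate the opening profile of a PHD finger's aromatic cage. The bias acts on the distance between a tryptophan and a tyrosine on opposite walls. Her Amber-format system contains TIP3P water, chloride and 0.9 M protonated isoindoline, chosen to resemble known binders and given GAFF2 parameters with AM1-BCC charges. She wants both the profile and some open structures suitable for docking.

**Question 1. What should she examine before applying the bias, and why?**

She should examine how the probes mix. It seems natural that cations would avoid each other, but at this ionic strength electrostatic repulsion is screened over about 3 Å, and the rings can π-stack. The cage would then encounter fewer free probes than intended, and biasing its width would do nothing to disperse them. She should run an unmodified pilot and calculate cluster sizes and the radial distribution function between ring centres. Long-lived stacks with a pronounced peak around 3.5–6 Å indicate aggregation.

**Question 2. If the probes aggregate, how should she change the model?**

She should attach a chargeless virtual site to the centre of each aromatic ring and let these sites interact through U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], where Rmin = 12 Å and ε = 0.0001 kcal/mol. An Amber parameter file takes Rmin/2, or 6 Å. The penalty is about 53 kcal/mol at 4 Å but only 0.4 at 6 Å.

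She must also zero the site's Lennard-Jones interactions with every other atom type, for instance using changeLJPair in ParmEd. Otherwise, combining rules would make it repel water and the cage itself. A new run should show no stacking peak and a distribution that settles near one. She should exclude the time spent mixing and then start the bias.

**Question 3. How should she validate and interpret the open states?**

She should run independent replicas, plus a separate set with a neutral probe such as pyrimidine, since different probes can favour different conformations. After clustering on cage side-chain RMSD, she should inspect even the small clusters, judging them by pocket volume, cross-cage distance and appearance. Known ligands should dock within 2 Å RMSD of their experimental poses.

Her profile describes the modified mixture, in which probes may be unable to share the cage. The evidence for stacking is confined to one probe and force field and does not establish real solution behaviour. If her pilot mixes well, she should omit the sites.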